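When candidates have different working ranges, testing them under one condition favors the candidate whose optimum lies nearest to it.

RNA-making enzymes from bacterial viruses offer an example. The usual screening buffer is slightly alkaline because the familiar T7 enzyme works well there. A newcomer with a narrow peak on the acidic side shows only a fraction of its ability unless the pH is varied.

Lung cell culture offers another. Alveolar cells isolated from tissue rely on helper fibroblasts, whereas their stem-cell-derived counterparts begin to lose their identity in that company. Identical cultures exaggerate the gap between them, so the derived cells are best grown without helpers. In both examples, a sound comparison requires deliberately unequal treatment.

Worked case

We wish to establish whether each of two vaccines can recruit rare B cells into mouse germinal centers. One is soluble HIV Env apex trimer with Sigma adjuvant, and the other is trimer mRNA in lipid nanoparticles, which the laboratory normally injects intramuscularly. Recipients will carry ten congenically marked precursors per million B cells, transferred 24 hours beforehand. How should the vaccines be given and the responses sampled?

The products differ in kind, and one already has a customary procedure. Extending that custom to the other risks measuring its tolerance of the procedure instead of its ability. Muscle would be to the mRNA what alkaline buffer is to T7, or fibroblasts to tissue cells. As it happens, this protein formulation barely primes rare precursors there, although an equal dose succeeds intraperitoneally. Matching routes would eliminate a working immunogen. Unlike a change of buffer, moreover, a change of route also alters where we must look.

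Give the protein intraperitoneally, using 10 μg in 100 μL of PBS, mixed with 100 μL of adjuvant for at least 25 minutes, and collect the spleen. Give 10 μg of mRNA in 100 μL total into the thighs, within approved volume limits, and collect inguinal nodes. On day 13, score donor cells as a percentage of germinal center B cells, confirming specificity with antigen and epitope-knockout probes. For a same-route comparison, add intramuscular protein as a separate control.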